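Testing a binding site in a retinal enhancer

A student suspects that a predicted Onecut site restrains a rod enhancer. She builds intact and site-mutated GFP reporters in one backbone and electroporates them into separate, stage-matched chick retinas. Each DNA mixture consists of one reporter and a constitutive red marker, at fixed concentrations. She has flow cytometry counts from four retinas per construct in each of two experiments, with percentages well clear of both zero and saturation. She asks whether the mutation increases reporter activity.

These counts arise when electroporated cells take up both plasmids and their own transcription factors act on the enhancer. The red marker identifies cells that received DNA, and the green fraction reports how often the enhancer is detectably active among them.

A complication appears when one group also receives a dominant-negative repressor fusion. That protein can elevate many unrelated reporters, so a candidate's fold change must be judged against that of an enhancer from an unrelated cell type, measured with both the fusion and the repressor alone.

Here, the mixtures contain only reporter and marker. No fusion is present to produce such a rise, and the groups differ only in the site being tested. The ordinary direct comparison is therefore appropriate, without an additional reference enhancer.

For each retina, calculate the percentage of red cells that are green. Divide the mutant mean by the intact mean, and compare log percentages with experiment as a blocking factor, treating retinas as replicates. Report the fold change and its confidence interval. A reproducible increase supports a restraining role for the site, although it does not identify the protein that binds there.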